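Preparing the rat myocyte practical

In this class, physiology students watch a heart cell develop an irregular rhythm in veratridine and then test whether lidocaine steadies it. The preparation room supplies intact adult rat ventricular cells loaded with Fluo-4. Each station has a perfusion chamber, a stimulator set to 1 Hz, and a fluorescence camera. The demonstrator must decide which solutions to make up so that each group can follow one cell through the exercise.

Most people would first reach for the micromolar veratridine used in electrophysiology. Beating cells amplify a small sodium leak into a growing calcium load, so that choice risks destroying them before lidocaine arrives. Rehearse as follows.

1. Choose cells that fire only when stimulated, since existing irregularity would confound the count.
2. Try about 20 nmol/L for several minutes. This can be enough in paced mouse cells, although it lies a hundredfold or more below usual clamp doses. The figure is thinly supported and needs checking in rat cells.
3. Film continuously at 20 Hz or faster and tally peaks between logged stimuli, because snapshots miss them.
4. Step the dose up gently if there are none, or restart lower with fresh cells if hypercontracture threatens. This adjustment matters most, since students need a lasting disturbance in a living cell.
5. Add 50 µmol/L lidocaine, then withdraw it, keeping veratridine present. Allow over two minutes per solution and compare the closing 50 seconds of each. A fall followed by a rise indicates drug action rather than a fading cell.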